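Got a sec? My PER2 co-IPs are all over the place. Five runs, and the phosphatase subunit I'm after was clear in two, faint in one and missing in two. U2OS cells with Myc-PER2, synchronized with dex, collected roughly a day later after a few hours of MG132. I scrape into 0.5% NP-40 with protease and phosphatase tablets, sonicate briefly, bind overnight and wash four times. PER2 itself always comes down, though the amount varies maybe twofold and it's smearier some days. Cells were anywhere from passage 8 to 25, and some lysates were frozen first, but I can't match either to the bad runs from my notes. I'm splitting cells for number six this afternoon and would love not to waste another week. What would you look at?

I'd look first at harvest timing, including the MG132. PER2 phosphorylation and its partners change over the cycle, so "roughly a day" and "a few hours" could give you quite different complexes, even with constitutively expressed Myc-PER2. MG132 also lets phosphorylated and ubiquitinated PER2 accumulate, which would fit the variable smear. It can even weaken a real interaction while preserving the bait. That may not apply to your subunit, but drug-free dishes will tell you. My second suspect is a weak interaction falling apart during overnight binding and washing.

This afternoon, seed equal numbers from one lowish-passage flask. Give 100 nM dex for a fixed hour, change the medium, and harvest at exactly 20, 24 and 28 hours after adding it, each with DMSO or 10 µM MG132 for the last three hours. Stagger the dex so you can harvest everything together. Add a dish without Myc-PER2 as your negative control, plus an extra 24-hour MG132 dish.

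Use fresh lysates at equal protein concentration, bind for two hours, and do three quick, cold washes. I'd replace sonication with Benzonase and 1 to 2 mM magnesium in EDTA-free buffer, since brief sonication is hard to reproduce. Put the extra dish through your old protocol for comparison. Keep the phosphatase tablets the same throughout and add them fresh, since dephosphorylation in the tube also changes the smear.

Quantify the subunit relative to recovered PER2, and check both in the inputs. If binding follows time, lock in the best harvest. If it's better with DMSO, drop the MG132 and make up any lost PER2 with more cells. If the new workup beats the old one, handling was contributing. If everything is faint, try 1 mM DSP on PBS-washed cells for 30 minutes at room temperature, then quench with Tris before lysis. Repeat the winning condition before trusting it.

Before you go to the hood, line up the five old blots and see whether the good runs share a PER2 mobility or yield. Shared mobility would favor modification state, while simply having the most bait would suggest you're near the detection limit and should seed more today.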